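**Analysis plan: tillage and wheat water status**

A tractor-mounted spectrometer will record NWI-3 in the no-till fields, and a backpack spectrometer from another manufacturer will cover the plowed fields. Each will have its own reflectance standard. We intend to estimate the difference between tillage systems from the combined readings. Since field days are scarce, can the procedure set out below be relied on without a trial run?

Comparing within one instrument needs no trial, but pooling does. Offset wheat NWI-3 is briefly reported for two optical configurations of one model, and our pairing is untested. Reflectance standards don't guarantee agreement.

Both systems, operated as usual, will therefore read the same wet and dry plots simultaneously. Those paired differences can be relied on to show whether they agree. For a systematic difference that matters against the tillage effect sought, we will try a mean adjustment, trusting it only after verification on separate plots. Without agreement or a verified correction, we will report the tillage contrast as confounded.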